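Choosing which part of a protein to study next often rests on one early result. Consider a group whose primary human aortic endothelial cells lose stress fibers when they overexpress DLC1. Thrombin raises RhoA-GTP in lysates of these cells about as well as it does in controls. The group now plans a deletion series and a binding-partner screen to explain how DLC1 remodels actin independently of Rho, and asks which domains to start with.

Measure active Rho at the basal membrane before choosing any domains. DLC1 can block activation there while total RhoA-GTP stays high, so the lysates have not established Rho independence.

Coexpress the relocation sensor dT-2xrGBD with GFP, GFP-DLC1 or catalytically dead DLC1-R677E. Record thrombin responses by total internal reflection fluorescence microscopy, subtract background, and normalize each cell's footprint intensity to its prestimulus average. Compare the constructs at about two minutes. If only wild-type DLC1 prevents the rise, its GAP activity remains the leading explanation and should be pursued before any screen.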